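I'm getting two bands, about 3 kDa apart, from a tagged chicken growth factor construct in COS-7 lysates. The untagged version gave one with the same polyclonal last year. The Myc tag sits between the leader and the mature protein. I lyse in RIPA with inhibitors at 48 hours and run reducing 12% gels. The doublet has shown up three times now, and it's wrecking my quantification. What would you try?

My best bet is that the upper band still carries its leader. A signal peptide is about 2 to 3 kDa, and you have put a highly charged tag right after the cleavage site, which can impair cleavage or entry into the ER. Strong expression in COS-7 makes either worse. Next likeliest is partial use of an N-glycosylation site, also worth about 3 kDa, if your protein has one. Third is proteolytic clipping that removes the tag.

To separate these, run tagged and untagged constructs side by side, with lysate and concentrated medium, each with and without PNGase F. Probe with both the polyclonal and anti-Myc. Run the tagged sequence through SignalP too, and check that the cloning preserved the end of the leader.

If the upper band resists PNGase F and is absent from the medium, it is probably precursor. Try a quarter as much plasmid, made up with empty vector, and harvest at 24 hours. The more durable fix is to restore the first four to six native mature residues between the leader and Myc. Failing that, move the tag to the C-terminus, provided that end isn't processed or needed for activity.

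If PNGase F collapses the doublet, you have glycoforms, and you can sum them or quantify the deglycosylated band. Should the site sit just after Myc, the tag's acidic residues might be reducing its use. Acidic neighbours don't always do this, so check by moving the tag and repeating the digest. If only the upper band reacts with anti-Myc, suspect clipping. Lysing directly in hot SDS sample buffer will cure it if it happens in the tube, while cleavage inside the cell means moving the tag. Should the untagged protein now give two bands too, look at expression level or gel resolution before recloning.

For your existing blots, sum both bands on the polyclonal if you want total expression, but don't count a precursor as mature protein. If secreted factor is what matters, quantify the medium. And if you don't need Myc downstream, going back to the untagged construct is the quickest way out.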